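Dear student,

A mycobacterial geneticist would assume that a gene is essential if it can be deleted only after adding a backup. Sometimes, though, cells lacking both copies grow quite well. Obtaining a mutant also requires it to arise and survive selection, and the backup possibly helps there.

Plant microscopists can be misled too. When an autophagy protein's fluorescent dots vanish, it seems to have left its membranes, yet it may remain bound, possibly too dispersed to see. Both tests contain an unadvertised second hurdle.

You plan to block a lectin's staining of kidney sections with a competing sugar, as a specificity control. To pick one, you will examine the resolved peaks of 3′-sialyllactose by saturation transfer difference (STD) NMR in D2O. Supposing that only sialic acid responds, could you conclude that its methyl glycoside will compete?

You would be excluding galactose on a negative, and a second hurdle can produce false ones. Like the viable mutant or the bound protein, a contacting sugar must do something more to be counted: it must place a resolved proton near the protein. If your competitor then failed, you might dismiss real staining as nonspecific.

So don't conclude that yet. Galactose can be needed, furnishing almost a third of the interface, with even its linkage proton silent. Compare the parent, 6′-sialyllactose and α-methyl sialoside by STD, using 2 mM sugar and 30 µM lectin. If all bind, titrate the glycoside on sections. If only the parent binds, block with that.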